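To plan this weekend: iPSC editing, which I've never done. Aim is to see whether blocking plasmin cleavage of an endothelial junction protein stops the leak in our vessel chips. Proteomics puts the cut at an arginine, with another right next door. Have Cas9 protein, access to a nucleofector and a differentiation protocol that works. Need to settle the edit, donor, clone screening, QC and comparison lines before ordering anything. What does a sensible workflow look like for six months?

I'll change only the mapped arginine to glutamine, on both alleles. Plasmin could use the neighbor, but removing both adds risk of weakening the junction itself, so double glutamine is my backup if substantial cutting persists. In month one, I'll test both by transfection for junctional localization and plasmin resistance, while sequencing the parental locus, checking the karyotype and practicing single-cell cloning.

I need two or three synthetic guides cutting within about 10 bases of the edit. The donor will be an end-protected single-stranded oligo with 40 to 60 base arms, a silent PAM change and a diagnostic restriction site. If no guide is close enough, prime editing is my fallback.

Month two is editing. I'll start with 200,000 cells, 40 pmol Cas9, 100 pmol guide and 100 pmol donor per 20 microliter nucleofection, recovering with ROCK inhibitor. I'll sequence pools after three days and freeze some. Below about 5% knock-in, I'll try an HDR enhancer or 48 hours at 32°C before cloning.

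In month three, I'll screen 100 to 200 clones by PCR and digest, then sequence the positives. I want three independent homozygotes, with two or three unedited sibling clones and the parent for comparison, plus a frameshift knockout from the same plates. If I only get heterozygotes, I'll retarget one, which costs about six weeks.

Month four covers banking and QC: karyotype or SNP array, 20q11.21 gain, identity, pluripotency, mycoplasma and top off-target sites. I also need long-range PCR and a copy number assay, because a deleted allele can make a clone look homozygous.

That leaves two months for three differentiations per line, run side by side. I'll confirm endothelial purity, junctional protein and baseline barrier, then measure dextran leak and cleavage with vehicle, plasmin and plasmin plus aprotinin. A mutant that already leaks like the knockout can't test rescue, however normal its staining. Thrombin will show whether mutant vessels can still leak by another route. If cleavage disappears but leak persists, I'll look at matrix degradation and other junction proteins. I should settle the plasmin dose on parental chips while the clones grow, since too much could detach cells and hide a rescue.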